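Dear Tomas,

A genome researcher would naturally assume that software for sorting sequence into its two parental copies returns everything it was given. Yet FALCON-Phase keeps only the stretches that align, dropping ends that probably differ structurally between the copies. Genes then appear to be missing, with no warning.

The general difficulty is that a sorting step can have an unadvertised reject pile, which you discover by comparing output with input. I thought of this on reading your proposal.

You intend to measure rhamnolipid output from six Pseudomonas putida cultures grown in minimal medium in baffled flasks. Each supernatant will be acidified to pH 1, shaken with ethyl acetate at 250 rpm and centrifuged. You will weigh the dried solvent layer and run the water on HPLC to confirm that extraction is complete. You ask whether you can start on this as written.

Your check establishes departure and takes arrival on trust, and any sorting process with an overlooked outlet can pass such a check while losing material. Here the dropped ends correspond to an interphase, a persistent layer between the liquids, probably made of proteins that hold product. At pH 1 you can remove over 98% from the water and still recover only about half, give or take a good deal. You would underrate all six cultures while believing the method sound.

Please make two changes first. Set the pH to 3.0, which gives only a slight interphase in this medium. Treat it as a target, since too little acid also costs product, and bring any overshoot back with NaOH before adding solvent. Then run the starting supernatant and the ethyl acetate on HPLC as well. Record the volumes, because some solvent dissolves in the water, and report recovery as the organic mass divided by the starting mass.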